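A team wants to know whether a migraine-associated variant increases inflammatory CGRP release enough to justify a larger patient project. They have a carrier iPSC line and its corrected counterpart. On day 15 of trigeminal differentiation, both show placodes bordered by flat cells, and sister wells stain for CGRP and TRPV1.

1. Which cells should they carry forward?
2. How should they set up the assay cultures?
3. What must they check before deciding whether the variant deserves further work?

1. Trigeminal placodes appear to depend on neighboring flat cells to remain peptidergic, so the team should carry both forward. Isolating placodes could erase CGRP in both lines and make an important variant look irrelevant. The present staining offers no reassurance, since either fate shows CGRP and TRPV1 early.

2. They should gently dissociate each complete culture with Accutase, then seed Matrigel-coated wells at 200,000 cells/cm², flat cells included. The medium contains N2, B27 without vitamin A, 20 ng/mL BDNF, 0.2 mM ascorbic acid and 2 µM forskolin. Maturation continues to day 55 or later.

3. They must establish that the corrected line responds. After 24 hours of exposure, they should divide CGRP released in inflammatory soup by CGRP released in vehicle, holding forskolin constant. A ratio of around three to five suggests a working assay. Only then should they compare genotypes. The approach rests on sparse evidence from healthy lines, so they should confirm the response across independent differentiations before committing to the project.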